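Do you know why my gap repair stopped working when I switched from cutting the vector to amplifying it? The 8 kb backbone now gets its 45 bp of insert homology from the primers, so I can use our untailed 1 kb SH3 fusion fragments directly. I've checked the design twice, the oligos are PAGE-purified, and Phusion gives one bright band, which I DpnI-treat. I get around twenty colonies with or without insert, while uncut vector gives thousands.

My best guess is incomplete backbone ends. Your homology now sits at the tips of a long PCR product, which can lack those bases and still look right on a gel.

1. To check, re-amplify diluted backbone with 20-base primers matching its outermost bases, alongside a finished plasmid and a no-template control. If only the plasmid amplifies, remake the backbone with another polymerase, such as PrimeSTAR GXL, and retest. A pass only shows that some molecules are intact.
2. Backbone may be scarce or damaged. Pool PCRs, column-purify without UV exposure, and transform 200 ng with a fivefold molar excess of insert.
3. The ends may not match. Compare the sequences on the oligo tubes with the actual fragments, then sequence the backbone ends, reading outward.
4. Competence may be marginal, since uncut plasmid is an easier test. Aim for at least 100,000 colonies per µg with fresh log-phase cells.

Also transform an old tailed insert with equal amounts of cut or amplified vector. If only cut vector works, suspect the backbone prep. If both work, suspect missing or mismatched new overlaps, and if neither does, the cells. Your fallback is cut vector with retailed inserts.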